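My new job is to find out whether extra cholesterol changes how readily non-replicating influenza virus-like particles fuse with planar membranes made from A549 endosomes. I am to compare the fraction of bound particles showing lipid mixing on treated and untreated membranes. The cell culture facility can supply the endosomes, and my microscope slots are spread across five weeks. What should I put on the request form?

Most people would order one big batch, freeze it, and check that particles stick to a thawed sample. That could cost me the whole preparation. HEK293T endosomes frozen at −80 °C make malformed membranes that bind Lassa pseudovirions normally but no longer fuse with them. Nobody knows why. My cells and particles are different, but that gives me no grounds to call freezing safe, even with a cryoprotectant.

In the HEK293T system, stock at 4 °C serves for two weeks and loses about a quarter of its activity. I can't count on the same lifetime for A549, so I'll measure fusion on the day of delivery and follow it from there.

At each slot I'll look for smooth membranes and calculate fused over docked particles in a vehicle control. Cholesterol-treated membranes will be compared with that day's control from the same batch, with no fixed correction for age.

The form will say: "Keep at 4 °C, do not freeze. Please supply a new isolation at least every two weeks, with earlier replacement if control fusion fails."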